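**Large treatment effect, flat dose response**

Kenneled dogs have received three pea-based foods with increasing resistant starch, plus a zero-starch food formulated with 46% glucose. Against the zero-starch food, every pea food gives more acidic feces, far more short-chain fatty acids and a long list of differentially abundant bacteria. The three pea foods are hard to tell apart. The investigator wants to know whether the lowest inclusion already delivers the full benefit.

**Likely cause**

The control may have made the dogs ill. Food that is nearly half glucose can produce diarrhea, probably osmotic, which raises fecal pH, lowers short-chain fatty acids (SCFA) and shifts the microbiota. Any tolerated food then looks beneficial. Findings vary between laboratories, so confirm this in your own records.

**Checks**

1. Do the decisive check first. List stool score, fecal dry matter, intake and weight change for each food. Scores should be 3.5–4, where 1 is liquid and 5 is hard. Do not trust collected fecal weight, because liquid stool escapes collection.
2. Calculate dry-basis SCFA as wet SCFA divided by the dry matter fraction. This removes only dilution, so a surviving gap can still be due to diarrhea.
3. Examine all six pairwise contrasts. Three similar pea foods, each equally far from the control, point toward the control.
4. Read diversity beside the clinical notes. The Shannon index can rise during diarrhea.
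5. Assay resistant starch in the finished foods. Glucose-based assays can count added sugar as starch, and ground samples may misrepresent what reaches the colon.

**Remedy**

If the control caused diarrhea, name that as the probable source of the large differences and reanalyze the tolerated foods alone. Should only one remain, the resistant starch effect cannot be determined. If nobody recorded stools, state that diarrhea remains a likely explanation. If control stools were normal, the concern recedes.

At low inclusions, quadrupling assayed resistant starch may leave total SCFA and microbiota almost unchanged. That establishes neither a saturated benefit nor general ineffectiveness, especially if processing also differed.

**Prevention**

Make the next control with pregelatinized starch, or extrude the same recipe thoroughly. Pilot it, since its tolerance cannot be assumed. Simply reducing the glucose is uncertain because no safe level is established.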